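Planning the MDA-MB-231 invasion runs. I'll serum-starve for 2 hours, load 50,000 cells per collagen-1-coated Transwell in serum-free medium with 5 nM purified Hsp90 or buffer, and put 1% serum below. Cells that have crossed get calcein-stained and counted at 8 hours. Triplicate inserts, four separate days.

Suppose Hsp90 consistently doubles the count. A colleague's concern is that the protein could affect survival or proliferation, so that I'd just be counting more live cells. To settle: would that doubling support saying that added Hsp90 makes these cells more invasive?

Eight hours leaves little room for your colleague's explanation. These cells take roughly a day or more to double, so even growth versus complete arrest would give only about a 1.25-fold difference. Survival could explain a doubling only if about half the controls died, which is unlikely for this hardy line after ten hours with little or no serum. Calcein is added after the cells have crossed, and a modest change in brightness would barely affect a cell count.

I also considered what else arrives with the protein. Your buffer control covers salts and glycerol, and 5 nM Hsp90 is only about 0.45 µg/mL, too little to matter as a nutrient or plausibly mask the collagen. Endotoxin is possible if the protein was made in bacteria, but a reasonably clean preparation would contribute under roughly 1 ng/mL, which is unlikely to double crossing in serum-free medium.

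So yes, a consistent doubling would support saying that added Hsp90 increases invasion of these cells through collagen-1 in this assay. Describe the coating when you report it, since a thin film mostly tests motility on collagen, while a gel covering the pores also tests matrix penetration.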